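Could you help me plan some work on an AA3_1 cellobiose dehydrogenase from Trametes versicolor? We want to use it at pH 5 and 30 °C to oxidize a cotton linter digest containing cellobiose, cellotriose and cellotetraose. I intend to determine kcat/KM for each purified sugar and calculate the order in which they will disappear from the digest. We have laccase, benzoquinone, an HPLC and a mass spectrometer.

Put a mixed reaction at the center of the plan, because separate constants can mispredict what happens when sugars share an enzyme. The AA3_1 enzyme TmXdhA has nearly equal kcat/KM values for your three sugars and converts them at similar speeds alone, yet it oxidizes cellotetraose fastest when they are together. This is established only for TmXdhA, so your enzyme needs its own measurement.

1. Prepare an equimolar mixture and each sugar alone, all in triplicate, plus a control without dehydrogenase.

2. Adapt the TmXdhA recipe: 250 µL containing 5 mM of each sugar and 0.2 mM benzoquinone in 10 mM ammonium acetate, at 30 °C and 400 rpm. Replace its pH of 5.5 with your working pH of 5.

3. Add 1.25 mU dehydrogenase and 3.75 mU laccase to single sugars, and triple both for the mixture. The laccase regenerates benzoquinone.

4. Sample at 1, 3, 7 and 24 hours. Quantify every sugar and its acid by calibrated hydrophilic interaction chromatography with evaporative light scattering detection. Mass spectrometry peak ratios overestimate conversion.

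5. Rank the sugars using partly converted samples. This is essential, since a finished reaction looks the same whichever sugar went first.

6. To learn whether your constants are usable, mix cellobiose and cellotetraose equally and stop near half conversion. Include a dehydrogenase-free control, and examine cellotetraose reacted alone for hydrolysis. From the fractional conversions f, calculate ln(1−f_long)/ln(1−f_short), and compare it with the long-to-short ratio of kcat/KM values.

Agreement with narrow errors lets you use the constants for that pair under those conditions. A difference beyond both errors, without hydrolysis, reveals a mismatch but not its cause, and means you should plan from the mixture time courses. Finally, follow the sugars and acids in the cotton digest itself, and report the order you measure there.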